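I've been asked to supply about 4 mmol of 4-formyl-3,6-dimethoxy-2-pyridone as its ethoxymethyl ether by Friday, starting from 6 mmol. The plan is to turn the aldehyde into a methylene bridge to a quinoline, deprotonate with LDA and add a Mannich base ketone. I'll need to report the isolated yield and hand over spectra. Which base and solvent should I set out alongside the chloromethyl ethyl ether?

My reflex for a pyridone oxygen is silver carbonate in benzene, but with this pair of reactants that gives nothing except the N-isomer. Adding diisopropylethylamine (DIPEA) doesn't rescue it. The real cost would come later, because the N-protected quinoline intermediate won't add to the ketone, while the O-protected one gives around 60%.

Solvent is the choice that counts. Even with DIPEA alone, benzene gives almost all N-isomer and dichloromethane prefers nitrogen about 4:1. DMF turns that into about 4:1 for oxygen. The reason is unsettled, but I don't need it to pick a bottle.

So I'll dissolve my 6 mmol in 20 mL of DMF, add 12 mmol of DIPEA and then 18 mmol of the chloride, and stir for 3 hours at room temperature. That reagent is a volatile carcinogen and stays in the hood. Silica with 9:1 hexanes/ethyl acetate should return about 70%, or 4.2 mmol, which just covers the request.

I'll leave out silver and hand over the isomer whose protecting-group methylene carbon appears near 91 ppm.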